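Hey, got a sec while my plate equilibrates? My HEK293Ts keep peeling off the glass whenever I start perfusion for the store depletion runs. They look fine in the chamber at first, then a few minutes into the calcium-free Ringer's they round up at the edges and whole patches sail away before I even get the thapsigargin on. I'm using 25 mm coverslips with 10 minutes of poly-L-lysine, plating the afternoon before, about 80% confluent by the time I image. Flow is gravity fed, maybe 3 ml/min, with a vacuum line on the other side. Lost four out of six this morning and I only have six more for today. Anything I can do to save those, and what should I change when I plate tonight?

Calcium-free solution loosens their grip, and the flow finishes the job. For today's six, drop to 0.5 to 1 ml/min, aim the inlet at the wall and raise the vacuum tip so it skims without surging. Keep 1 to 2 mM magnesium in the Ringer's and shorten the calcium-free baseline to a minute. If the next one lifts too, stop the flow and gently pipette the exchanges, adding thapsigargin as an equal volume at 2x.

Tonight, plate for 40 to 50% at imaging, since connected sheets peel together. Coat clean coverslips with 0.1 mg/ml polylysine for an hour, preferably poly-D, then rinse three times with water and dry. Try 10 µg/ml fibronectin on a couple as a fallback, and give any spares two days to attach.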